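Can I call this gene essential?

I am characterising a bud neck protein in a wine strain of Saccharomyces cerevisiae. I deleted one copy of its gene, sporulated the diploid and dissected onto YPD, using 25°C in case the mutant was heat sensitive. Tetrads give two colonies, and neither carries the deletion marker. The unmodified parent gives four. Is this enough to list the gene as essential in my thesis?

Dissecting onto YPD at a cool temperature is the conventional test, but it only establishes that your mutant dies under those conditions. Rich medium can itself be the harsher choice. In W303, spores lacking the cytokinesis gene HOF1 die on YPD at 25°C, although most grow on synthetic glucose medium at the same temperature.

Split tetrads from one sporulation between YPD and fully supplemented synthetic glucose plates, dissecting directly onto each. Leave out selection so that wild-type sisters serve as controls. Incubate both kinds at 25°C and at a cooler temperature, allowing about a week and looking carefully for tiny colonies. For each condition, divide the number of mutant colonies by the number of wild-type colonies. Full recovery gives a ratio near one.

If synthetic plates work best, stay with that medium and temperature for marker scoring, patching and growing stocks. Returning to YPD could harm what you have rescued.

The evidence for this effect is limited to one gene in one background, so your mutant may die everywhere. If it does, report the conditions you tested.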